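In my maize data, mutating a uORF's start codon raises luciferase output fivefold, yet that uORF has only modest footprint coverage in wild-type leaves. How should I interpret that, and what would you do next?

The two results are compatible, and my best bet is that the uORF really is a strong repressor. Footprints reflect both how many ribosomes initiate and how long they stay. A short, quickly translated uORF can capture most scanning ribosomes and leave few reads. If reinitiation is negligible, fivefold repression implies that it captures about 80%.

The other plausible explanations are that the uORF destabilizes the mRNA through nonsense-mediated decay, that leaves use a transcript lacking it, or that it represses more strongly in your assay cells than in leaves. I'd work in this order:

1. Reanalyze the footprints. Compare P-site density per codon on the uORF and main ORF, and look for frame preference and start or stop peaks. Modest counts may be high relative to the main ORF. Check whether multimapping filters discarded reads, a common problem with duplicated maize genes. Also check your size window. A cut starting near 27 nt loses the 21 to 25 nt footprints of ribosomes with a vacant A-site, which can be enriched near start codons, so it may undercount a short uORF. This varies between labs and may be slight, so compare the ratio with and without short reads, cutting 20 to 38 nt next time if you lack them.

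2. Measure reporter mRNA. This is the most informative quick experiment. Run RT-qPCR on both constructs with DNase treatment and no-RT controls, normalizing RNA and activity to a cotransfected reference. Similar RNA levels point to translation, while a rise approaching fivefold points to stability or transcription.

3. Check the native leader. Use leaf CAGE data or 5′ RACE to see whether most transcripts contain the uORF. If they start downstream or splice it out, your reporter represents a minor isoform.

4. Make a few more constructs. A second, different start codon mutation controls for accidental sequence effects. Fusing the uORF in frame to luciferase lacking its own start codon reports initiation there. If the uORF is conserved, compare synonymous and amino acid changes to test for a peptide effect.

If those support repression, edit the endogenous start codon and measure protein and mRNA in leaves. If editing is too slow, test the reporter pair in leaf protoplasts or bombarded leaves matched to your profiling stage, unless that is already your assay.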